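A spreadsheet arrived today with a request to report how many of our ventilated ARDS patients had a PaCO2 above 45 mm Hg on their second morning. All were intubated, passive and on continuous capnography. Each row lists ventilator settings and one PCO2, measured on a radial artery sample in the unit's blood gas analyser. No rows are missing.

The usual approach is to count recorded values above the threshold, which misses cases if those values are ordinary end-tidal readings. In ARDS, those run roughly 10 mm Hg low, and I would want a 10-second inspiratory hold with a 4-second expiration to close the average gap.

These numbers came from arterial blood, however, so they already are PaCO2 and there is no gap to close. I will use them unchanged, count those above 45 and report the proportion.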